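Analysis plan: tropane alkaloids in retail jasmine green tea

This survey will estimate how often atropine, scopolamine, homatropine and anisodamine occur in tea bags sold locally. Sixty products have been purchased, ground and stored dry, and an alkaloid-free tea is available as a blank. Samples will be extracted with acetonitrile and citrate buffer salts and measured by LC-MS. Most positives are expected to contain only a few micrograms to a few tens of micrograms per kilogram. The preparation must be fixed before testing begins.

**Main decision.** Powders will be extracted without the wetting step customary in QuEChERS. Added water can shrink these peaks markedly, which would turn weak positives into nondetects and understate prevalence. The probable reason is that the alkaloids carry a charge at citrate pH and are retained in the discarded water phase.

**Preparation.** Each 2.5 g portion will receive labeled atropine and scopolamine, followed by 20 mL of acetonitrile. It will be vortexed for one minute and shaken for 30 minutes, although anisodamine may not benefit from shaking. We will add about 1.6 g of a 4:1:1:0.5 blend of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, vortex for another minute, and centrifuge at about 3,600 × g for five minutes. A 6 mL aliquot will be cleaned with 150 mg of primary secondary amine and 900 mg of magnesium sulfate and recentrifuged. Of this, 5 mL will be evaporated under nitrogen at 40 °C, reconstituted in 250 µL of methanol and filtered.

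**Confirmation.** Support for dry extraction is thin and rests on spiked green tea. We will therefore process our blank with and without wetting, holding acetonitrile volume constant. Absolute recovery will be the raw area of a pre-extraction spike divided by that of a post-extraction spike. The latter area divided by that of a matching solvent standard will reveal suppression if below one. Wetting will be adopted only if these measurements support it. Corrected recoveries will play no part in the choice, since they conceal losses.

**Reporting.** Quantification limits will be established for each alkaloid and reported with its detection frequency. Because surface spikes may dissolve more easily than alkaloids within plant tissue, a naturally contaminated material will also be measured by both this procedure and extraction in acidified aqueous methanol.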